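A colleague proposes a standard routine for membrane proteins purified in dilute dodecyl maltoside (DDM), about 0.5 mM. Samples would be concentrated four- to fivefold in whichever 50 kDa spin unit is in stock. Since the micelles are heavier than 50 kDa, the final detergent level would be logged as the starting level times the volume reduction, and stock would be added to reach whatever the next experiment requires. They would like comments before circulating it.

Specify the 50 kDa polyethersulfone Vivaspin wherever it retains the protein, and replace the multiplication with a detergent measurement. Units that share a cutoff are not interchangeable. Under the proposed conditions, DDM in protein-free buffer does not accumulate in that device, but it roughly triples in the cellulose Amicon. The log would overstate free detergent in both, by four- to fivefold in the Vivaspin, and top-ups would be miscalculated.

The routine should include a buffer-only spin that matches the intended device, temperature, fold concentration and starting detergent level, as the last of these also affects retention. Assay the feed and retentate; proton NMR against 1 mM DSS is suitable. Estimate the amount present as the blank's final concentration times the sample volume, plus bound detergent, which is usually under 2 g per gram of protein. Check this once against real sample, where protein or lipid may change retention. The addition is then (target concentration × volume − amount present) / (stock concentration − target concentration).

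Other brands need their own check. With these changes, the routine can be circulated.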